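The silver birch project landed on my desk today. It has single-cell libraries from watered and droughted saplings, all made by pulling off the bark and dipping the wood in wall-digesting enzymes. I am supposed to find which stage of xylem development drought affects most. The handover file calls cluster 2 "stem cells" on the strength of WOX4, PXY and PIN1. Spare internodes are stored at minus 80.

Any claim about stages depends on which end is the beginning. The initials mostly went into the bin with the bark, so what is cluster 2? Poplar rays express that same trio. If birch rays do, I could report a response of differentiating rays as a stem-cell response. A probe lighting up young xylem would fit either reading, as would isolation from fibers on the UMAP.

First, I need transcriptomes of cells I can recognize anatomically. I will laser-dissect the spare internodes, taking fibers transversely and visibly pitted vessels tangentially. Rays must come from the middle of tangential sections, since oblique ones at the edges overlap fibers. Each type needs three replicates of about 1.6 square millimeters, cryosectioned at 16 micrometers. I should book sixfold more time for rays.

Second comes the deciding comparison. I will correlate clusters against those references over all genes and count the upregulated genes they share (twofold or more, adjusted P under 0.05). Both must point to one identity.

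Third, the biology should fit, with photosynthesis and moderate monolignol expression in rays, expansins in vessels, and strong wall and monolignol programs in fibers.

Fourth, I will look up ANT and PEAR1. Barely detecting them would suggest that we lost initials and phloem.

Fifth, I can work backward along each endpoint's genes, looking for distinct ray and fusiform beginnings even if their similar intermediates merge on the plot. Meristem sets should be highest there, with wall sets climbing toward vessels and fibers. Expression across serial tangential sections should agree. HD-ZIP III varies too much among species to decide anything.

Should dissection fail, photosynthesis genes plus in situ signal following rays tangentially would make cluster 2 a putative ray endpoint. Unclear evidence means no name and no arrows.

This reasoning comes from poplar, and labs disagree, so I must verify it in birch. Without lineage tracing, my early stages stay tentative.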